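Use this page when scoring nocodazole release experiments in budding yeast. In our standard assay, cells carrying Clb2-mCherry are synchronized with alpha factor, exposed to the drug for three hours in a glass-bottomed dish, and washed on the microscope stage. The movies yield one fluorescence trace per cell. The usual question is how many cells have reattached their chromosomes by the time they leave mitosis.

1. Include Mad2-GFP and film from G1. Clb2 loss alone shows only APC/C activation. Despite washing, half or more of fully degrading cells may slip out with the checkpoint still active.
2. Find the start of sustained decline in smoothed, background-subtracted Clb2, averaged over mother and bud. This is the moment at which checkpoint status matters.
3. List arrested cells and those losing less than half their signal in 90 minutes separately, since neither has completed degradation.
4. Deconvolve Mad2 stacks (about eleven planes, 0.3 µm apart), maximum-project, and apply a Laplacian-of-Gaussian filter. Take each cell's maximum, which picks out a focus against diffuse fluorescence.
5. Put the cutoff at 1.1 times the top G1 value to clear the baseline. Try neighbouring cutoffs to test robustness.
6. Call cells above the cutoff at onset "slipped" and those below "satisfied". Never substitute late exit or successful division, because slippers can show both.
7. Cross-check with a marked chromosome, because Mad2 reports attachment indirectly.
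8. For movies lacking Mad2, report "onset of Clb2 degradation", adding that attachment is unknown and slippage may predominate. Do not apply a fixed correction, since the share may vary with protocol.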